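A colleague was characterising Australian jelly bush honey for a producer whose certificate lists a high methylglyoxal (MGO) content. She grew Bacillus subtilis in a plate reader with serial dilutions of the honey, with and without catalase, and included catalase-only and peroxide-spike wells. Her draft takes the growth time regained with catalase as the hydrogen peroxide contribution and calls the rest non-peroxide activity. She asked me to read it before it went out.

Growth regained with catalase can have two sources, because the enzyme preparation removes peroxide and can also partly relieve inhibition by MGO alone. Her subtraction may therefore overstate peroxide, and neither of her controls would show it.

I recommended repeating the run alongside artificial honey containing the certified MGO concentration, diluted identically, with and without catalase. She should record for 24 hours, since sub-inhibitory doses mainly lengthen lag and final densities tend to converge.

For each well, she needs the time to reach 10% of the untreated maximum blank-corrected OD. Subtracting the time for broth with the same catalase treatment gives the delay, D. Wells that never cross are reported as over 24 hours and left out. At each dilution, she then calculates:

P = D(honey) − D(honey + catalase)

R = D(MGO) − D(MGO + catalase)

The peroxide share lies roughly between (P − R)/D(honey) and P/D(honey). Unless P exceeds R beyond replicate error, she has not demonstrated any. This adjustment is unvalidated and assumes that delays add, so she should also measure peroxide in the diluted honey.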